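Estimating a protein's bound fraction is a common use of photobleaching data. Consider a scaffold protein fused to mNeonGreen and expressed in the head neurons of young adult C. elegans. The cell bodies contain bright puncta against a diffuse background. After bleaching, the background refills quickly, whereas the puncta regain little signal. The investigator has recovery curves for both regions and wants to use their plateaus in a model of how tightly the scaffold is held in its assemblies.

After correction for background and imaging losses, recovery equals (final − postbleach)/(prebleach − postbleach). The unrecovered fraction describes the scaffold only if the scaffold causes the puncta. Although monomeric in vitro, mNeonGreen can itself form neuronal foci that regain only about a third of their bleached signal. Photobleaching cannot distinguish these from genuine stable assemblies.

Reducing expression is also insufficient, since the foci, conspicuous at high copy number, remain weakly present at single copy. Relocating the tag leaves the same fluorophore in the cell.

Two controls must therefore precede modelling. First, express the tag alone, matching promoter, level, neurons and age, and compare focus size and frequency in unsaturated images. Second, substitute mEYFP (A206K), which alone remains diffuse even when overexpressed, and compare the fusions at similar, near-native levels. Fit only puncta that survive substitution, are absent from the tag-only animals and agree with a marker or antibody, using curves from the mEYFP strain.

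The artefact is documented only narrowly, for unfused tags, so each fusion must be judged by its own controls.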